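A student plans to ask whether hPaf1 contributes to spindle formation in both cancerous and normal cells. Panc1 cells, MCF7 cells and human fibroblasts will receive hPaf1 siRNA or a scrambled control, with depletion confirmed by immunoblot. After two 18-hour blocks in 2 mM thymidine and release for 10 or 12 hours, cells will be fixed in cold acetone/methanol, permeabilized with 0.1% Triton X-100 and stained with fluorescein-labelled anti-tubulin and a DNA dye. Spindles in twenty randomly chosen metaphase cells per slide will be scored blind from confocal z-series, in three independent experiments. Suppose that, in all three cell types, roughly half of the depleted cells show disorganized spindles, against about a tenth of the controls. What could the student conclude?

One thing to consider is whether normal spindles could be misread as defective. A tilted spindle can seem to lack a pole in a single confocal section, but the student is scoring z-series, which removes that problem provided the stacks span the cell. Cold solvent fixation is also a standard way to preserve microtubules. Any remaining imaging or fixation damage should affect the controls too, and their rate of about a tenth leaves little room for it to explain a rise to half.

Synchronization deserves a thought as well. Thymidine stresses cells, and depletion could delay their progress, so the depleted sample might contain more cells still assembling their spindles. However, both groups receive the same blocks, and scoring metaphase cells compares them at about the same stage. Poor synchrony, especially in fibroblasts, would mostly make those cells harder to find. Misstaging would have to account for about four in ten scored cells in all three cell types, which is unlikely. Selecting metaphases may even understate the defect by excluding cells that never align their chromosomes.

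The remaining question is siRNA specificity. The immunoblot shows that hPaf1 fell, but a scrambled control doesn't reproduce that sequence's off-target effects, which could recur across cell types. Nothing here points to such an effect, and a second independent siRNA or a resistant rescue construct would settle the attribution.

The student could reasonably conclude that the knockdown raises spindle disorganization about fivefold, supporting a contribution of hPaf1 to normal spindle formation or maintenance in both cancer lines and in the fibroblasts. The requirement therefore appears not to be peculiar to cancer cells. The experiment doesn't show that hPaf1 acts at the spindle itself, since it could work through the expression of mitotic genes.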